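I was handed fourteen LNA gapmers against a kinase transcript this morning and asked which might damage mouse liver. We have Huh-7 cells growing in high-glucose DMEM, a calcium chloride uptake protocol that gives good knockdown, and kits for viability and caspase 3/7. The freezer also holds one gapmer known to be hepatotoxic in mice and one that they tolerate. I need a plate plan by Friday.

My default would be to add calcium to our growth medium and dose, but that could pass a hepatotoxic oligo. With glucose available, Huh-7 cells make much of their ATP by glycolysis and can ride out the mitochondrial injury that seems to contribute to gapmer toxicity. Our knockdown only tells me that oligo gets in.

So the sugar is my most important decision. I need galactose in place of glucose to make the cells depend on oxidative phosphorylation. Low-glucose DMEM will not do, since it still contains about 5.5 mM.

For 50 mL, I will mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo. That gives 10% serum, 10 mM galactose and 9 mM added calcium. A conventional base with 4 mM glutamine and 1 mM pyruvate will serve. I will also make a matching glucose version.

All fourteen candidates and both references get a dilution series up to 3 µM in each medium. First I will pilot days two through five and pick the times that best separate the references. Toxicity should emerge near 48 hours and cell loss by 72, so a quiet first day clears nothing.

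After subtracting background, I will divide each reading by that of oligo-free wells with the same sugar and calcium, because galactose alters growth. A run counts only if untreated galactose cells stay healthy and the references separate. They will set my thresholds. Concentration-dependent viability loss or caspase activation in galactose earns a flag, however normal the glucose wells look. I will follow up with propidium iodide for death and JC-1 for depolarization.

The gapmer evidence is slim, so I should calibrate against any other oligos with known animal outcomes. I could still miss mouse-specific off-targets and immune effects.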